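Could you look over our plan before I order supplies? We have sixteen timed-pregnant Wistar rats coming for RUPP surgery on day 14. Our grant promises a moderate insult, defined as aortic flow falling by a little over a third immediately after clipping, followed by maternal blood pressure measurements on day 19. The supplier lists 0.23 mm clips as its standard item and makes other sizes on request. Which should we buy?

The natural first purchase is the standard clip, but it initially cuts aortic flow by around 85%, far beyond what you promised. Buy 0.43 mm instead, plus 0.38 and 0.48 mm.

That size is an older estimate, so verify it in pilot dams. Keeping anesthesia stable, take transit-time flow readings distal to the clip for ten minutes beforehand and five afterward. Nudge the gap until 100 × (1 − after / before) gives 35–40%. Keep your day 19 pressure measurements, since wider clips may not produce the usual hypertension.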